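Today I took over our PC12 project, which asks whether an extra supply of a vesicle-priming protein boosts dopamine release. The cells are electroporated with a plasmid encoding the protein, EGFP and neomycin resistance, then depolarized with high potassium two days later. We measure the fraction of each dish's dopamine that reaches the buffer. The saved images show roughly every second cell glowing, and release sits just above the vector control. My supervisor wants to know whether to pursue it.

The dark cells contribute dopamine too, so dropping this protein now could mean discarding a diluted effect. In RBL-2H3 cells, 0.6 mg/ml G418 given 24–48 hours after electroporation can raise expressers from half to nearly nine-tenths. I cannot assume that PC12 cells respond so quickly. I will titrate around that dose over the same interval and compare green fractions with an untreated dish by flow cytometry. If enrichment works and potassium responses remain healthy, I will prepare twice the cells, select construct and vector alike, and measure release from equally many washed survivors.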